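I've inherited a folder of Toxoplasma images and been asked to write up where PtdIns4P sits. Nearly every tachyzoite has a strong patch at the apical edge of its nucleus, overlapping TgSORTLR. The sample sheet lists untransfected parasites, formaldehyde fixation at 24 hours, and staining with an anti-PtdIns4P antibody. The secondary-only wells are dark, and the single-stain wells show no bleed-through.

Could the label have built this patch? That happens when living parasites make plenty of a tight binder such as P4M, which gathers dense granule cargo into a vesicle cluster resembling the Golgi. But these cells expressed no probe, and the antibody arrived after fixation, so it could not have stalled granule maturation. I have no expression level to titrate. I'll quantify the overlap with TgSORTLR as usual and describe the patch as PtdIns4P staining in the trans-Golgi region.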